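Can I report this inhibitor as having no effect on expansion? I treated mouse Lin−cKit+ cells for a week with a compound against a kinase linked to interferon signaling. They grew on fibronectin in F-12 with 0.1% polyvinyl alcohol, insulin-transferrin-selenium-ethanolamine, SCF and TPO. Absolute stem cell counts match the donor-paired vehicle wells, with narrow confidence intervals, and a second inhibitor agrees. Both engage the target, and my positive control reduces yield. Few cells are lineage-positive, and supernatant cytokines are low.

Go ahead and report that inhibiting the kinase does not detectably reduce phenotypic stem cell expansion under these conditions. A negative result like this is doubtful when it comes from albumin-containing medium such as SFEM, where cells differentiate and release inflammatory cytokines that may stand in for the blocked signal. The remedy is to repeat it in low-inflammation polyvinyl alcohol medium, which is what your cells already grew in. Divide each donor's inhibitor count by its vehicle count, give the geometric mean with its confidence interval, and name the medium.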